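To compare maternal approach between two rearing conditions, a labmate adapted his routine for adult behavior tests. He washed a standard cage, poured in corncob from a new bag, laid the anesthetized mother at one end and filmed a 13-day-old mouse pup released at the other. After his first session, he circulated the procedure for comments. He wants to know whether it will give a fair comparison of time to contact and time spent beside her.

The change that matters most is to put home bedding in the test cage. On a completely clean floor, most pups of this age may freeze although their mother is there, probably because unfamiliar surroundings suppress movement. Their latencies run toward the time limit, which can conceal a rearing effect or make a difference in fear resemble one in attachment. The procedure should be revised as follows.

1. Set aside enough soiled bedding from each litter's cage for all its pups. Take it from the same location and at the same interval after cage change for all litters.
2. Combine 30 cc of it with 100 cc of clean corncob for each trial. Distribute it evenly, since a concentrated patch could attract the pup.
3. Place the mother the same way every time, release one pup at the far end and film from above for five minutes. Keep her and the waiting pups warm.
4. After each pup, throw out the bedding, clean and dry the cage, and add more of the same mixture. Never substitute plain corncob or another litter's supply.
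5. Draw zones along the mother's belly and back. Record entry into either, latency, total time in both and mean distance to the nearer zone. Score immobility on its own.
6. Test several pups per litter and include litter in the analysis. Treat pups that never arrive as censored at five minutes.

The mixture and duration have worked in practice, but the best ratio is unknown, and the collection and reset steps are reasoned precautions. He should therefore pilot with untreated pups from several litters and confirm that most reach the mother. Freezing calls for another look at the bedding. Pups that walk but arrive late may need more time, at the cost of longer separation. He should then hold the settings constant for both groups.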